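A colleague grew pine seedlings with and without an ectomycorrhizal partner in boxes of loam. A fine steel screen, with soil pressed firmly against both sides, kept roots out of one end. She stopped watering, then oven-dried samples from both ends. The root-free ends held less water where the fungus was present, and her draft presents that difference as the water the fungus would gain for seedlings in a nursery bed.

Nursery beds have no screen. Drying loam can lose hydraulic contact with one despite firm packing, so the fungus may only be restoring normal flow. Whether her screen does this needs testing. She should let saturated, fungus-free cores evaporate with and without it, reading tensiometers above and below mid-height. Using a retention curve, she can match rooted-end moisture to the upper readings and predict root-free moisture from the lower ones. Controls should fit the screened prediction. Only colonized soil drier than the unscreened prediction would suggest extra depletion in a bed.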